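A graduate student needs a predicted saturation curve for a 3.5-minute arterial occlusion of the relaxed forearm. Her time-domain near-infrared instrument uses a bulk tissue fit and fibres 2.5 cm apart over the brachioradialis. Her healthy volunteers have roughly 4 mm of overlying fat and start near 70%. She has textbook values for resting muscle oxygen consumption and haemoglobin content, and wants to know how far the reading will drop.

Build the curve from a slope measured with a comparable instrument, geometry and muscle, which here means about 4 percentage points per minute. Following the signal from tissue to display shows why.

1. **Begin with the oxygen balance.** Once flow stops, muscle draws on trapped oxygen. Let V be oxygen consumption in micromoles per litre of tissue per minute, and H be haemoglobin in micromoles per litre of tissue. With four binding sites per molecule, and ignoring myoglobin, saturation falls at m = 100V/(4H) points per minute. This describes idealised, uniform muscle.

2. **Add the sampled volume.** Light also crosses less active skin and fat. As a rough illustration, the observed rate is r = wm + (1 − w)s, where w is the muscle's share of the signal and s is the superficial rate. Time-domain detection can sense deeply, but a bulk fit does not make w equal to one.

3. **Add the algorithm.** Time-domain systems measure scattering, whereas continuous-wave oximeters make assumptions about it. Thus r need not equal m or transfer between devices. Borrowing a continuous-wave slope or using consumption alone can overshoot the time-domain rate about 2.5-fold. Tissue mixing and scattering assumptions are plausible causes of the device gap, but neither is established, and neither device is known to be more accurate.

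4. **Insert an empirical rate.** Since her textbook supplies neither w nor the algorithm's effect, r must come from measurement. Integrating a constant rate gives S(t) = S(0) − rt, so she should predict 70 − 4 × 3.5 = 56%. Common rates of 3 to 5 give roughly 60% to 53%.

5. **Test the prediction.** The reference has narrow support, from young adults on one design. She should run pilot occlusions, confirm that the finger pulse vanishes, fit the first minute and check whether that slope persists. Wider spacing or a layered fit would require new reference values.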